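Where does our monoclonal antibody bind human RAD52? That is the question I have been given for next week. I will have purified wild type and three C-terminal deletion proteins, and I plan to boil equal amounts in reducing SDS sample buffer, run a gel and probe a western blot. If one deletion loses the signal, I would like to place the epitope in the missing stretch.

Deletion panels like this need care in DNA-binding assays, because tail deletions can enrich closed rings, which bind more weakly than open ones in one lab's material. Not every lab sees the same forms, so for activity work I would check by cation exchange and electron microscopy and match them.

My samples will be boiled in SDS, though. Every ring comes apart before the antibody meets it. I will blot the proteins as they are, confirm transfer with a total-protein stain, and conclude that a deletion which abolishes the signal removes sequence the epitope needs.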